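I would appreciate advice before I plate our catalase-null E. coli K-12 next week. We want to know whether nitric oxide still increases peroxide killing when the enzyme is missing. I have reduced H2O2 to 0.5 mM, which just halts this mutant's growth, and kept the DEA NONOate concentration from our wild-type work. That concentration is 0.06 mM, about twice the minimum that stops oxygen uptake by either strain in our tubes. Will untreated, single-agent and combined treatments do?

Those four treatments are a sound test. An inherited dose causes trouble when it is high enough to inhibit nearly all catalase, around 0.6 mM, because so much NO also protects and can mask the mutant's remaining sensitization. Yours is only twice what stops respiration, so it already lies in the useful low range.

Proceed with independent replicate cultures and normalize counts to the untreated control. Multiply the two single-agent surviving fractions together. Combined survival clearly below that product means that NO sensitizes through something besides catalase.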